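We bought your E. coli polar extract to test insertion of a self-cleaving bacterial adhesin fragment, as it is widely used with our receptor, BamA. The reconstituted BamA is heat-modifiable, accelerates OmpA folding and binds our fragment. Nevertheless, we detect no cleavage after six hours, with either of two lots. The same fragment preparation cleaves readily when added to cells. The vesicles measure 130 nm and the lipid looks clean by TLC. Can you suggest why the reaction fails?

The likeliest explanation is that the extract is the wrong bilayer for your fragment. It supports BamA's own folding activity, but a protein that only docks on BamA and then inserts itself can need quite different lipids. Your checks argue against faulty lipid or inactive BamA, so another lot is unlikely to help.

I would consider these causes in order:

1. The bilayer may resist insertion. Reconstitute BamA in DMPC (14:0 PC), at about 600 lipids per protein, and follow cleavage for four hours at a steady 25 °C, as DMPC melts near 24 °C. The self-cleaving protein CdiA needs saturated C10 to C14 PC here, with DMPC best, and fails in polar extract or unsaturated PC. Your fragment may differ, so vary chain length and headgroup if needed. Include empty liposomes, expecting modest background.
2. The fragment may need lipopolysaccharide (LPS), which the extract lacks. Reconstitute BamA with rough LPS (Ra or Re) at roughly 5, 10 and 20% of lipid by weight, including controls without BamA.
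3. BamA alone may be insufficient. OmpA is an undemanding substrate, so try the complete BamABCDE complex, with SurA if your fragment normally arrives from the periplasm.
4. A surface protease may be responsible for cleavage on cells. Test a catalytically inactive fragment and an ompT deletion strain.

Alongside the DMPC test, add the fragment to isolated outer membranes. Cleavage there points to an unsuitable bilayer or a component missing from your vesicles and gives you a fallback assay system. Also float your existing reaction after a carbonate or urea wash. If the fragment strips off, it has stalled before insertion, whereas retention suggests that the later folding or cleavage step is failing.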